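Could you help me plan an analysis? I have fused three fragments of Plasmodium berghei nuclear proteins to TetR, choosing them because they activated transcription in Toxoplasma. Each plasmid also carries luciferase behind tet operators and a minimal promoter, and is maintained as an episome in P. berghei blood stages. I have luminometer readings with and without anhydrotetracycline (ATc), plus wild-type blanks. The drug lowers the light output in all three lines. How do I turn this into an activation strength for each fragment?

You need one more line before you can do that, expressing TetR with nothing fused to it. In P. berghei, TetR alone can drive a tet-operator reporter. ATc pulls the entire protein off the DNA, so even an inert fragment could give the drop you see, in every repeat. Success in Toxoplasma only makes a fragment worth testing.

1. Build the TetR-only line and rebuild your fusions as single-copy integrants, all with the same locus, promoters and luciferase. Episome numbers vary between parasites and would confound the comparison.
2. Keep wild type as background. Add a fusion line without operators to test operator dependence, and a constitutive luciferase line for scale.
3. Confirm by western blot that the TetR proteins accumulate to similar levels.
4. Read equal numbers of parasites at the same stage, with and without ATc, in several independent experiments.
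5. From the untreated means, calculate fold activation = (fusion − wild type) / (TetR-only − wild type). A value of one means that the fragment adds nothing detectable. If the denominator is close to zero, use fusion minus TetR-only.
6. Test each fusion against TetR-only across experiments. Call a fragment active only if its line is significantly brighter, and report no detectable contribution if the two are comparable.
7. List ATc repression separately, since it describes how well the switch closes.

The first step matters most, because TetR could account for essentially all of your signal. That baseline is known from one reporter design and its mechanism is unexplained, so your own control must tell you how large it is with luciferase. Until then, you can write that the lines show ATc-repressible expression and that the contribution of each fragment is undetermined.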